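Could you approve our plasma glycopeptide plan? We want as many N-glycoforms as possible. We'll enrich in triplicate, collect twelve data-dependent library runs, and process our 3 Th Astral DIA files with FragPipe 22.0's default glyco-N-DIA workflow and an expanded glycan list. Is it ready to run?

Your results depend on what the library builder accepts, and fixed entry requirements tend to shut out real but atypical cases. Geneticists meet this when mobile DNA carries neighbouring sequence to a new site: demanding a minimum length erases the shortest true events.

Your builder's requirement is a UniMod database identifier. Glycans without one are identified and then dropped at export, so you could lose around 45% of your identifications. Twelve runs and an expanded list won't restore them.

Change the discovery search to Byonic, run directly on the DIA spectra with precursors computed from MS1. Use two precursors per scan, 10 ppm precursor and 20 ppm fragment tolerances, and a 1% false discovery rate. Don't substitute DIA-Umpire, which reaches about a quarter of that depth, or MSFragger treating DIA as data-dependent, which finds hardly anything.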